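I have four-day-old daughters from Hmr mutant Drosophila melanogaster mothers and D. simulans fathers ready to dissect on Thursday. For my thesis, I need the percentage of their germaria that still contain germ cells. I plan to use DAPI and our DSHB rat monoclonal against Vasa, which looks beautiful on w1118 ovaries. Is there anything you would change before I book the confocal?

Yes, change the primary antibody. That monoclonal binds melanogaster Vasa but not simulans Vasa, and early germ cells in these daughters appear to contain only the simulans protein until after stage 3. You could therefore record populated germaria as vacant while older chambers stain well. Before Thursday, test a Vasa polyclonal on each parental species, and accept it only if germaria stain in both. Calculate your percentage from that antibody. Evidence for the delay is limited, so stain some hybrids with both reagents to check your own cross.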